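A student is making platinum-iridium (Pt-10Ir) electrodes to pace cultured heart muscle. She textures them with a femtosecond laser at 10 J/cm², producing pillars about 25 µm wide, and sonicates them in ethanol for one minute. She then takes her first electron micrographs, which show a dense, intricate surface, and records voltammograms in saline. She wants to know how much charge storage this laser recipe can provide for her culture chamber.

**Question 1. Do her measurements show what the recipe can provide?**

They probably understate it. At this fluence, one minute of sonication can snap pieces as large as 5–10 µm off the pillars, lowering charge storage and capacitance. What remains still looks intricate, so her micrographs cannot reveal the loss. She does need to clean, because redeposited nanoparticles add charge storage that disappears as they detach during cycling.

**Question 2. How should she clean the next batch?**

She should use a CO₂-snow jet, which stabilizes the surface about as well and generally preserves more performance. It also takes some texture, in pieces up to 2–4 µm when applied after lasing.

She should secure each part and aim the nozzle at the laser spot, about 30° to the stage. At her fluence, she should try spraying both after each segment and during lasing. The latter can perform better, but it smooths one side of the pillars and costs about a sixth of the fluence, so she must measure the laser energy through the jet.

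To set distance and duration, she should image identical locations before and after spraying at about 1,000×, 5,000× and 20,000×, measure missing features, and keep the mildest setting that clears the nanoparticles. Spraying during lasing requires comparing separate parts.

**Question 3. How should she select the final process?**

She should run at least three electrodes per condition, including uncleaned controls, through 45 voltammetry cycles in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl. Micrograph pairs tilted 0° and 15°, taken before and after cycling, give root-mean-square height and developed area ratio (true area/projected area − 1). Both should change much less than in controls. Textures as deep as hers reconstruct unreliably, so she should compare those images directly.

Among stable surfaces, she should choose by charge storage, ∫|I|dt over one cycle divided by geometric area, and by capacitance per area from a Randles fit. These short tests do not establish durability over weeks of pacing.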